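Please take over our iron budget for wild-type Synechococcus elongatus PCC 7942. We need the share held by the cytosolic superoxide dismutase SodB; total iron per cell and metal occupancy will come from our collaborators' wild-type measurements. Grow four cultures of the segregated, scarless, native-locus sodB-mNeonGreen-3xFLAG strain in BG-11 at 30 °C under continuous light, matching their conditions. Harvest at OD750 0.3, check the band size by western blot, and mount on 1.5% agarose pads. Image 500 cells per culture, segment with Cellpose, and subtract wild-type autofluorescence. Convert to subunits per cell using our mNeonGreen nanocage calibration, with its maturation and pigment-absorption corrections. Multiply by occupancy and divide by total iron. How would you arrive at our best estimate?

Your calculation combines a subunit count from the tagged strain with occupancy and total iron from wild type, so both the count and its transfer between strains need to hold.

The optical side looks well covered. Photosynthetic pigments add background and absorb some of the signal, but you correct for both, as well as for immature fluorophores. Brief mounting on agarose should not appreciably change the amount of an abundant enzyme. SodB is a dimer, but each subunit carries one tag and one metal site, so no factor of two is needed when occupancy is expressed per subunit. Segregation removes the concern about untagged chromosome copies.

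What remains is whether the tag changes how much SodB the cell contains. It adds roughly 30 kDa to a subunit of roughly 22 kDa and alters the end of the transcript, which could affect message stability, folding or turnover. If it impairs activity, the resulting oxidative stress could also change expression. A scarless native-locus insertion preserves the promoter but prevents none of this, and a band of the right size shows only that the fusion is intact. Is a shift equally likely in both directions? An abundant housekeeping enzyme is probably already made efficiently and stable enough to be lost mainly by dilution as cells divide. A tag has little room to improve on that, but it can easily destabilise the message, slow folding or invite proteolysis. An increase would most likely need compensating expression strong enough to outweigh those losses. You should therefore expect less SodB in the tagged strain.

The loss need not be subtle. If the fusion were degraded merely as fast as growth dilutes it, its level would halve, and the surviving protein could still give one clean band. No optical correction recovers molecules that are absent. Since occupancy and total iron come from wild type, the shortfall would pass straight into an underestimated iron share.

I would treat the imaging count as probably low and add one measurement: compare SodB in four matched tagged and wild-type cultures by mass spectrometry of shared peptides, normalised to the bulk proteome. Divide the count by the tagged-to-wild-type ratio, so that a ratio of 0.5 doubles it, then multiply by occupancy and divide by total iron.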